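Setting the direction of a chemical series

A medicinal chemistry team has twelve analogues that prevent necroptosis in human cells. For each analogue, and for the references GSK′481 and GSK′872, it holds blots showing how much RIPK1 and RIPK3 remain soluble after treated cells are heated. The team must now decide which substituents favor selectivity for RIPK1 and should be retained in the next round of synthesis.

Such a ranking requires RIPK3 data from recombinant protein. Even GSK′872, an established binder, leaves the cellular RIPK3 curve indistinguishable from vehicle. Scoring unshifted analogues as selective could therefore preserve substituents that bind both kinases.

Titrate every analogue against the purified human kinase domains by dye-based thermal shift, then confirm by kinase assay. For RIPK3, require a shift with 30 µM GSK′872 and inhibition with 1 µM. Only when both controls respond should an analogue negative in both assays count as probably sparing RIPK3. Choose substituents from those results.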